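Benchmarking against primary cells is meant to show how faithfully stem cells have become lung cells. Growing both alike understates the likeness, because the fibroblasts that sustain primary cells push the derived ones away from their identity. Equal treatment can favour whichever party it was devised for.

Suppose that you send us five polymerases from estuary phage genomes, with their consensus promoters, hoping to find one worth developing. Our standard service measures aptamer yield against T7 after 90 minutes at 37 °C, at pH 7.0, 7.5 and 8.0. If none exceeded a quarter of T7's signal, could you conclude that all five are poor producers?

All three settings cluster around the reference's habits, and a candidate whose needs lie outside such a window looks weak throughout it. T7 is in the position of the primary cells, so you might abandon an enzyme that our buffers hold back.

You could conclude only that the five give low signals from pH 7.0 to 8.0. Some phage polymerases climb steeply to a peak near 6.5, reaching two to six times their standard-buffer output, with little warning at 7.0. We can't predict whether yours will. Request pH 6.5, in 40 mM MES, in your first submission, with all samples read in neutral dye buffer. Before dropping a weak but active enzyme, ask for half-unit steps from pH 6 to 9.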